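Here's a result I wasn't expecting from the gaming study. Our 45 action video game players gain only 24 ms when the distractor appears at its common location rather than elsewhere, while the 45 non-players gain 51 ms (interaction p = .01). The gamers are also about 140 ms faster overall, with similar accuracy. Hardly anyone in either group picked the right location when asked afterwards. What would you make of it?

My best guess is that the gamers are less captured by the distractor to begin with, leaving less for location learning to remove. General speed won't explain it all: if non-players average 900 ms, proportional scaling only shrinks 51 ms to about 43.

I'd compare each location with distractor-absent trials, using log RT:

- If gamers show a smaller rare-location cost but shed the same fraction at the common location, that suggests similar learning with less capture.
- If rare-location costs match, weaker learning is more plausible, so plot the benefit by block.
- If the interaction disappears after dropping distractor-location repeats, suspect short-term priming.

The poor location reports make deliberate strategy unlikely. To settle it, match capture across groups next time by adjusting distractor salience in an unbiased block.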